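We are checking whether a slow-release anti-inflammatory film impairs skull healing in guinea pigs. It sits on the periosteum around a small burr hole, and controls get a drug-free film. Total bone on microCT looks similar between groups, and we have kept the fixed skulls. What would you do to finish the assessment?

Skull wounds build bone in three places: outside, at the rim and against the dura. Dural growth dominates in mice and may escape your film, so a normal total could conceal local suppression. Check the guinea pig proportions in your controls.

First establish where the drug penetrates, and make those locations your primary comparison. On stained sections through the hole's center, use the cement line to exclude old bone, then outline new bone in each of the three places. Average by animal and compare medicated with plain films, location by location.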